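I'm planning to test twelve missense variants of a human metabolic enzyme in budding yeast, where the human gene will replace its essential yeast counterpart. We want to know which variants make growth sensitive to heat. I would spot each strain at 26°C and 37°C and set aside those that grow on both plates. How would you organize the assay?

Add plates at 30°C and 35°C before setting anything aside. Passing the hottest plate doesn't guarantee passing a cooler one: yeast that depend on certain full-length boi1 alleles on plasmids grow at 26°C, stop at 35°C and grow again at 37°C. Whether your enzyme's variants can do this is an open question, so take four temperatures as your starting design.

Spot dilutions with the normal human gene as a control on every plate, compare growth after two days, and confirm defects in fresh transformants. Keep any variant that reproducibly fails on a warmer plate, even if it thrives at 37°C.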